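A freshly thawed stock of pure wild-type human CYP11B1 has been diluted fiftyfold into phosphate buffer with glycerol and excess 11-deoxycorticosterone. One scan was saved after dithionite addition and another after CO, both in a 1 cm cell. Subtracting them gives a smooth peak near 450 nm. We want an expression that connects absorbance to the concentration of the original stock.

Repeat the measurement with 5 mM Cymal-5 replacing the steroid, or read the steroid-bound enzyme without reducing it. Both choices follow from what each scan contains.

After dithionite, the cuvette holds reduced enzyme R and oxidized enzyme U, in µM, so the stock concentration is 50(R + U). CO binds only R. Since U contributes equally to both scans, it cancels:

ΔA450 − ΔA490 = 0.091R.

The usual calculation therefore misses 50U, however smooth the peak looks. For CYP11B1, saturating substrate does not bring U to zero, whereas Cymal-5 allows it to vanish. Establish this from the unsubtracted spectrum, where the 392 nm band should give way entirely to the 448 nm band without P420 appearing at 420 nm. At maximal signal,

stock (µM) = 50(ΔA450 − ΔA490) / 0.091.

Without dithionite, R is zero instead. Adding 400 µM steroid with a Kd of 15 µM gives an occupancy of 400/415, or about 96%. The general high-spin coefficient, 96 mM⁻¹ cm⁻¹, then yields

stock (µM) ≈ 50 × A393 / 0.096.

This expression requires a clean spin shift and can include inactive heme.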